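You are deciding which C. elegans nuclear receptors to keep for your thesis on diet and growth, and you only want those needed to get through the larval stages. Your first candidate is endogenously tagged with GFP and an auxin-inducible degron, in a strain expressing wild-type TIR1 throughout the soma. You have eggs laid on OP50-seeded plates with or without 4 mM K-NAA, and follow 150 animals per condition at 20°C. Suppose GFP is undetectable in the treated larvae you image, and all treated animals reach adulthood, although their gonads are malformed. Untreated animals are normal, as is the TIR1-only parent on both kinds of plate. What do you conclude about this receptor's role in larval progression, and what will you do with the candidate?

All 150 treated animals reached adulthood, and their gonads were malformed. The TIR1-only parent is normal on K-NAA, so the compound alone is an unlikely cause. Untreated tagged animals are normal too, so neither the tag nor auxin-independent degradation is doing visible harm. Depletion evidently worked well enough to disturb gonad development, and the sample is too large to have missed a common arrest.

The tempting next step is to treat these animals as nulls and discard the candidate. That reasoning works for proteins whose function fails before their fluorescence disappears. A nuclear receptor, however, is a transcription factor, possibly scarce to begin with, and a remnant too faint to image may still occupy its most sensitive targets. A degron also removes protein only after it is made, so each burst of synthesis may supply some activity.

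Does the gonad defect rule out such a remnant? It does not, because different processes can need different amounts of one receptor. Gonad formation might fail after a moderate reduction while moulting continues on very little. A dispensable receptor and an incompletely depleted essential one could therefore give you identical plates.

Late exposure worries me less, since the larvae met auxin from hatching, although the eggshell may have sheltered an early requirement. Raising the dose is unlikely to settle anything, because 4 mM is already high and TIR1 may be limiting. More imaging would run into the same detection floor. What you need is a loss of function that does not depend on degradation.

I would conclude that the receptor is needed in the soma for normal gonad development, and that its role in larval progression remains unresolved. Keep it provisionally, make a balanced deletion of the coding region, and follow the homozygotes, dropping the candidate if they reach adulthood. If they die as embryos, put the degron allele over the deletion and repeat the larval depletion. I am confident that the present result cannot exclude this receptor, although hidden residual activity is only a possibility until you test it.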